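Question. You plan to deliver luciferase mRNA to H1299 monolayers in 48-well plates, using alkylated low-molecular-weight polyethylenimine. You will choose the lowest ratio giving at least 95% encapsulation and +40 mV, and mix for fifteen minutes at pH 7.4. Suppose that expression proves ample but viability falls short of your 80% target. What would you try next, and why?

Model answer. The selection criteria describe loading and charge, and leave particle size unexamined. A carrier may need to be in considerable excess before its particles stay apart. Short of that, they form masses that probably settle, concentrating the dose on the cells beneath. Ample expression and poor survival could therefore share one cause, and blaming excess polymer would send the optimisation in the wrong direction.

A lipid-modified polycation can meet both criteria yet aggregate at a low ratio, transfecting and killing more than at far higher ratios. I would measure diameter at fifteen minutes, at this ratio and at two, four and eight times it. I would remake micron-sized mixtures at pH 5.4, holding composition constant and including buffer-only and polymer-only controls. Smaller particles and recovered viability would support aggregation. I would then prefer a higher, dispersed ratio that meets the target, accepting less light.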